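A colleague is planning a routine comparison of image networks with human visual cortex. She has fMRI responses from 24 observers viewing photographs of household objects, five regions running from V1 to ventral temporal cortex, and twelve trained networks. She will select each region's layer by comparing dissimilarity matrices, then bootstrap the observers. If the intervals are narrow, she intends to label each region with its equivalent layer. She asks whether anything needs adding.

The plan needs a second metric. Her bootstrap shows how much the answer changes with the observers while the definition of a match stays fixed, so it cannot support the word "equivalent" alone.

The warning comes from time-averaged fMRI of human auditory cortex. There, group-averaged assignments across networks and regions replicate closely between groups given the same sounds, whether they come from her method, representational similarity analysis (RSA), or from regression. Nevertheless, the two sets of assignments agree only weakly. The size of this disagreement in vision isn't established, and she should not assume that her data escape it.

She should begin by running RSA within each observer. This means z-scoring units and voxels, computing one minus the Pearson correlation between response patterns for every pair of photographs, and choosing the layer whose dissimilarities have the highest Spearman correlation with the region's.

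She should then predict each voxel from each layer's activations with cross-validated ridge regression. The voxel gets the layer with the highest noise-corrected explained variance, and the region gets the median of its voxels. Both kinds of choice should be expressed as relative depth from 0 to 1 and averaged over observers.

The comparison that matters most comes next. She should divide the observers into two groups of twelve and correlate their depths over the 60 network-region pairs, obtaining a reliability for each metric. She should then correlate the same depths between metrics. Agreement well below both reliabilities means that the labels depend on the method. That would not identify the better metric, and recruiting more observers would not remove the difference.

Lastly, she should test differences in depth between regions, paired within network, once under RSA and once under regression. Only a coarse ordering may survive. I recommend approving the plan with that shared ordering as its claim, and with every exact layer attributed to the metric that selected it.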